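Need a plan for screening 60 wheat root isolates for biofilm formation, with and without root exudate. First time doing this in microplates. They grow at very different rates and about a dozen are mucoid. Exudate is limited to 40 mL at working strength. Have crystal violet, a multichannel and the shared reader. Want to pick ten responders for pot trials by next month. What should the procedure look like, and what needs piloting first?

I'd run a static crystal violet screen at 100 µL per well. Duplicate exudate wells for 60 isolates on two days use 24 mL, leaving 4 mL for piloting, 8 mL for confirmation and 4 mL spare. Freeze it in aliquots.

Pilot six isolates spanning fast, slow and mucoid types, comparing 24 and 48 hours. Check that they grow, that films survive rinsing and that the dye dissolves fully. For that last check, drain the wells and elute again with fresh acetic acid, looking for near-blank readings both with and without exudate, since dye held back unequally could hide a responder. Since your exudate is already at working strength, add nutrients and cells in small, concentrated volumes, matching these in the controls.

Inoculate washed cells at OD600 0.02 in a dilute medium such as one-tenth TSB, with both treatments on the same plate. Include blanks for each medium and a reliable biofilm former, and fill the edge wells with water. Incubate at 25 to 28 °C, giving slow growers their own plates and longer if needed.

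Read OD600, rinse gently three times by pipette, and stain with 125 µL of 0.1% crystal violet for 15 minutes. Rinse, dry, dissolve in 150 µL of 30% acetic acid and read at 590 nm. Dried plates can wait for the reader.

Rank by the blank-corrected change with exudate, viewing growth alongside it, because ratios exaggerate weak signals. Retest the best 15 in quadruplicate and choose ten, noting any mucoid films that slid off.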